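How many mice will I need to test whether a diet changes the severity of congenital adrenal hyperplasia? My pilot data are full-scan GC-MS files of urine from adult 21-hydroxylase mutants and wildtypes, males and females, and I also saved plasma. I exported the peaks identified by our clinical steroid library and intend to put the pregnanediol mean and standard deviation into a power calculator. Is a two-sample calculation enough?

Settle the endpoint first, because your export may have dropped it. Mice hydroxylate progesterone more extensively than human metabolism predicts, and the demonstrated marker in both sexes is a trihydroxylated tetrahydroprogesterone, tentatively 6, 11 and 16. Reopen the raw files, find that mutant-enriched peak among the unknowns, and check its spectrum and agreement with plasma progesterone. Calculate sample sizes from its variability within each sex, remembering that its sensitivity to intervention is unestablished. Tetrahydrocorticosterone cannot substitute in a mixed cohort, as even normal males have none detectable.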